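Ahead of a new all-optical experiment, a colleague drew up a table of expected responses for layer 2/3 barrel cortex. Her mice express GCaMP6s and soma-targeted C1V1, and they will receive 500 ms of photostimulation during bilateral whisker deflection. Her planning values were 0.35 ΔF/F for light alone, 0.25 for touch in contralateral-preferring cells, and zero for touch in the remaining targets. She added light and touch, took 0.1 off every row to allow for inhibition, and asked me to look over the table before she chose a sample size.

The row for the well-driven, contralateral-preferring cells should read 0.60 ΔF/F instead of 0.50. Whisker input does recruit strong inhibition, but the cells it drives well still reach about the sum of their separate responses. The shortfall belongs to untuned and ipsilateral-preferring cells, so her other prediction, 0.25, can stand. I would rebuild the plan as follows.

First, sort the cells on trials kept apart from the main analysis. Use the area under the ROC curve (AUC) between the two whisker sides for preference. Use the AUC between stimulus and blank trials for responsiveness, rescaled as 2 × AUC − 1. Only about one imaged cell in seven is likely to prefer the contralateral side, and fewer will also respond well to light, so even a handpicked ensemble needs splitting by class.

Next, measure each class's mean response to light alone, P, and touch alone, S. Enter P + S for the well-driven class and P + S − D for the rest, with D provisionally 0.1.

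Then pilot interleaved light, touch, combined and blank trials. Calling the combined response C, calculate D = P + S − C for each group and session. Until those data arrive, assume a standard deviation of about 0.07–0.11 across groups, and calculate power for a smaller D as well.

Finally, check that D approaches zero as responsiveness rises. Across sessions, C − P should also fall as the touch response of responsive, non-targeted neurons grows. Those neighbours cannot serve as an unaffected control, since photostimulation can remove about a fifth of their sensory response.

These starting values rest on limited evidence, and she should recalibrate if the indicator, power or timing changes. D may vary with P, and additive fluorescence would not prove that spikes add or that tuned cells escape inhibition.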